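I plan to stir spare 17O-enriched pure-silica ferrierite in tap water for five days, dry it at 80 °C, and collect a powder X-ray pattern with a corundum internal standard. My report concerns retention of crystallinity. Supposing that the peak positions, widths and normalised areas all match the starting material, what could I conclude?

Best answer: A labelled solid in an unlabelled liquid raises the possibility of atoms being swapped without visible change. Reversible bond breaking allows that, and in pure-silica zeolites it lets water remove framework 17O despite their hydrophobicity. Your ferrierite may well lose some, so a matching pattern would mislead anyone asking whether the label survived.

You are asking about crystallinity, however. X-rays scatter from electrons, and replacing 17O with 16O leaves the pattern effectively the same. Exchange therefore cannot change your answer, while an appreciable loss of order would still show. Run the comparison as planned. If the patterns match, report that the ferrierite stayed crystalline under those conditions, within the precision of the measurement.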